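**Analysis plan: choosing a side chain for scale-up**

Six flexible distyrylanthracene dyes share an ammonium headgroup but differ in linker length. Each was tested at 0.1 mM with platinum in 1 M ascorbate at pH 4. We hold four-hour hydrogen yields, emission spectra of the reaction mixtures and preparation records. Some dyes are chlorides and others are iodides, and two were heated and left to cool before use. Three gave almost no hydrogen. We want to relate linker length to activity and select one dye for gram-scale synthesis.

The existing yields cannot yet support that choice. These dyes work when aggregation restricts their motion, and molar ascorbate can keep them dissolved, even when they are supplied as iodides. A regression on linker length could therefore mistake solubility or heating history for photochemical merit.

1. **Classify the existing runs.** Record counterion, thermal treatment and emission for each. Label dim, inactive mixtures as "assembly unconfirmed" and withhold them from the ranking.
2. **Find each dye's working condition.** Titrate sodium iodide into the actual ascorbate medium, plot fluorescence quantum yield against concentration, and confirm particles microscopically. Iodide pairs with the headgroups and joins the aggregate, which chloride does poorly. Include 25 mM and extend the range as needed. Thresholds from dilute buffer will not transfer.
3. **Fix the comparison.** Use one iodide concentration that lies on every plateau, if possible. Otherwise, use and report each dye's own plateau. Iodide is compatible with hydrogen evolution on platinum at the starting level.
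4. **Standardise preparation.** Induce assembly by quick salt addition at room temperature. Remake the two heated samples, because annealing can lower output by roughly an order of magnitude and reverse a ranking.
5. **Collect new yields.** Prepare three independent vials per dye with 3 nm platinum particles at 8 µM platinum. Purge with nitrogen and stir for four hours under white light at 100 mW/cm².
6. **Verify the active phase.** Include matched vials receiving water instead of salt. Filter reacted suspensions and retest solid and filtrate, expecting activity in the solid.
7. **Rank the dyes.** Divide moles of hydrogen by moles of dye, and plot all replicates against linker length. Do not rank by brightness, since particle surface area probably also affects rate.

The starting concentration and annealing penalty have limited support from one dye family. Before committing to synthesis, we will repeat the top two candidates with fresh preparations.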